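How much ability can a customary method hide? I have been reading about making protein in medaka fish eggs. Two DNA constructs tie when injected into the usual site, the cytoplasm, yet one pulls far ahead in yolk, possibly because its promoter is especially active nearby. A single test condition shortchanges any candidate whose strengths lie elsewhere.

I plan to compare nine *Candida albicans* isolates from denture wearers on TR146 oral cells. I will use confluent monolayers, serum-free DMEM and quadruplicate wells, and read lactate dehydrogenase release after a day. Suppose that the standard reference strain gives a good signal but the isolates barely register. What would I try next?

I too would be giving diverse candidates just one condition in which to perform. My isolates stand in for the constructs, and DMEM for the cytoplasm, though only the pattern is shared. Most vaginal isolates make hyphae poorly in serum-free DMEM, so they may cause no reproducible damage while the unusually filamentous reference succeeds. I might wrongly write mine off as harmless, although for oral isolates that remains a suspicion.

My next plate would compare DMEM with serum-free, phenol red-free RPMI-1640, the medium that works for vaginal isolates. I would serum-starve overnight, suspend the yeasts in the matching medium, and add one per 100 epithelial cells for 24 hours. If the medium is responsible, RPMI should give more hyphae and repeatable damage. I would then switch, provided that uninfected monolayers stay healthy.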